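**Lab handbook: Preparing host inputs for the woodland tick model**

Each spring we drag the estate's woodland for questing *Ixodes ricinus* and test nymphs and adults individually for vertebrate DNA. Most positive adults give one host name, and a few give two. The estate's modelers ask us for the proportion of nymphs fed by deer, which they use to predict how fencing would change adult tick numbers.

1. Label adult detections "larval or nymphal meal, stage unresolved," even lone ones. Larval DNA can survive both molts and may appear alone, possibly as often as nymphal DNA.
2. Retain two hosts if controls are clean and cross-reaction is excluded, because adults have fed twice.
3. Give modelers a range, (A − fL)/(1 − f), where A and L are deer's shares of detections in adults and nymphs. Vary f, the unknown larval fraction of adult detections, widely, discarding impossible shares.
4. Check against nymphs collected from animals, since carryover evidence is thin and mixed.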